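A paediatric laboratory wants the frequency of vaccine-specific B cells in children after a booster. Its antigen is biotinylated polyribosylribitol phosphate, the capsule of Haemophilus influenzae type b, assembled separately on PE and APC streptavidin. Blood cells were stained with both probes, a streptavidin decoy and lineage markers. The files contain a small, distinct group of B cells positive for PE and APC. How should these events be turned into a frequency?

Observed binding is the sum of antibody recognition, attachment to dye or streptavidin, and sugar capture by other receptors. Requiring both colours and a negative decoy largely removes the second term. The third survives those gates when a sialylated capsule, such as that of group B Streptococcus, engages Siglecs, and it then calls for anti-Siglec-9 pre-blocking.

This capsule has no sialic acid, so the Siglec contribution is zero and no such block is needed. The ordinary calculation stands:

Frequency = live, decoy-negative B cells positive for both PE and APC ÷ all live B cells.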